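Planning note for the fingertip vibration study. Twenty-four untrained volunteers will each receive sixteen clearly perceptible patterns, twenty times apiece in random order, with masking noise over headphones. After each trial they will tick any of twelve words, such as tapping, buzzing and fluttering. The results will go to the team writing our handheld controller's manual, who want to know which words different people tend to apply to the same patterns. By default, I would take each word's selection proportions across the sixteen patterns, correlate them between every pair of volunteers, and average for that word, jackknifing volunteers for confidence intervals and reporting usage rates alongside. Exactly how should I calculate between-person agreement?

The manual writers need words that different people attach to the same patterns. Correlating profiles across patterns captures that, whereas raw agreement would reward a rare word for all the occasions when nobody ticked it.

Is trial noise large enough to distort the correlations? With twenty repeats, a proportion has a standard error of at most about 0.11. If a useful word varies across patterns with a standard deviation of 0.3, its reliability is about 0.9, so attenuation is slight. Words that barely vary will suffer more, but they would be poor labels anyway. A single correlation over sixteen patterns is noisy, with a standard error near 0.26 when there is no association, but I am averaging up to 276 pairs. Those pairs share people, which jackknifing whole volunteers handles.

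Correlation also ignores overall level, so someone ticking a word half as often as another person can still agree perfectly about where it belongs. That suits the question, and the usage rates will reveal words that are seldom chosen or applied to everything. Random order spreads adaptation and fatigue across patterns, and masking limits agreement based on sound. A volunteer with a completely flat profile has no defined correlation, which just needs a stated convention.

I see little risk that my default would mislead the team, so I'll keep it. For each word, I'll divide each volunteer's ticks by twenty to get sixteen proportions, calculate Pearson's correlation for every pair whose profiles both vary, and take the arithmetic mean. I'll recompute that mean leaving out each volunteer in turn. The standard error is the square root of 23/24 times the sum of squared deviations of those twenty-four estimates from their average, and the approximate 95% interval is the full mean plus or minus 2.07 standard errors. Alongside it, I'll report the usage rate and the number of volunteers contributing.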